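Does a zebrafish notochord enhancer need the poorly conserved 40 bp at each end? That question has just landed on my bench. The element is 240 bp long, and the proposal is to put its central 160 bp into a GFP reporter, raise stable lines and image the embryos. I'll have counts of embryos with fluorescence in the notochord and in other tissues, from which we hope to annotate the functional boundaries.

A green notochord from the short piece wouldn't settle those boundaries. I'm thinking of C. elegans twk-16, where a trimmed core still marks its neuron, weakly and with poor specificity, although same-length replacement of the flanks eliminates expression. That is one worm enhancer with one promoter, so I'll check whether anything similar applies in fish.

I need three inserts in identical vectors: all 240 bp, the central 160 bp, and a 240 bp version with both ends replaced by DNA of matching base composition. I'll raise at least three independent lines for each, identifying carriers solely by a separate transgenesis marker. Notochord labeling and labeling elsewhere get separate frequencies. Since insertion sites affect expression, I'll trust only differences larger than those between lines carrying the same insert.

Three matching patterns would let me use the short piece in this reporter. Similar damage from both alterations would mean keeping the ends. A mismatch between the trimmed and replaced versions would expose the problem without explaining it, and in that event I'll keep the 240 bp boundaries and map within them.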